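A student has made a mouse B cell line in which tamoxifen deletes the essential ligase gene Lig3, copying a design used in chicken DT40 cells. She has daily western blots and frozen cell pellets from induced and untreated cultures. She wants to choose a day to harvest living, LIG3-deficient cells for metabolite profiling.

**Should she wait for a blank blot?**
No. In DT40, ligation activity collapses by days 2 to 3, while the band outlasts the onset of apoptosis around day 4.

**What should decide the day?**
She should incubate daily whole-cell extracts with linearized plasmid and harvest once joining bottoms out, before apoptosis rises. In DT40, this reaction mainly reports LIG3, although LIG1 and LIG4 support repair inside cells.

**Will this transfer to mouse cells?**
Possibly, but results vary between labs. She must establish her own timing and check specificity with ligase-deficient extracts.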